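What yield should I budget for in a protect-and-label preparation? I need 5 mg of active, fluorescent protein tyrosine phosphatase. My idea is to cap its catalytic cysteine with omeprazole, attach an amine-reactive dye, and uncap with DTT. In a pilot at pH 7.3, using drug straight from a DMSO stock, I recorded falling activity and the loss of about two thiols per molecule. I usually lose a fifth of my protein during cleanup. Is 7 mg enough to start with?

It is enough only if about 90% of the activity comes back, and you could get almost none of the capped enzyme back. Removable disulfide caps are expected from acid-activated omeprazole. Used as you describe, it can form a DTT-resistant adduct, thought to be a thioether at benzimidazole C2. Measure uncapping on a small scale before committing the batch.

1. Prepare one pilot your way and another with acid-activated drug, matching their final pH.

2. At several excess drug concentrations, fit A(t) = A₀exp(−kt). Plotting k against concentration gives the second-order constant as the slope, which lets you choose a capping time.

3. Withdraw portions at approximately 75%, 50% and 20% activity, and at your intended endpoint. Add 5 mM DTT and monitor them beside an unreduced portion. A flat trace means that you have only quenched excess reagent. Activity that was never lost must not be counted as uncapping.

4. Measure thiols before reduction and 15 minutes into it. Spin out precipitate, desalt, and reassay protein. Ellman's reagent in SDS gives thiols per molecule as ΔA412/(13,600 × molar protein concentration) at 1 cm. Regaining both thiols and activity indicates a usable disulfide cap. Regaining only thiols suggests damaged enzyme, while regaining neither suggests that the cap is stuck. Since two cysteines react, mutation is the way to assign their roles.

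5. Examine folding and oligomeric state by circular dichroism and size exclusion. Search tandem mass spectra of reduced material for two-ring adducts and for the benzimidazole-only form, calculated at +146.05 Da.

Your starting mass is then 5 mg/(0.8 × f), where f is the fraction of original activity present after the whole cycle, excluding cleanup losses. If DTT produces no rise, switch to acid-activated drug, provided its pilot recovers, or to another reversible blocker.

Evidence for resistance comes from very little protein chemistry, and the bond's identity is less certain still. Reduction in denaturant will show whether yours is really a buried disulfide.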